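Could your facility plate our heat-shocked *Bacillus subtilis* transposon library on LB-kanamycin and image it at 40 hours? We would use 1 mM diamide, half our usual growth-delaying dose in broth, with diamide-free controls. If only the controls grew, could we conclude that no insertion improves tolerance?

Your concentration comes from a different kind of culture, and a threshold tends to hold only for cases like those that defined it. Inhibitor doses that halt respiration in human cancer cells, for example, can fall short in mouse cells, possibly through a binding-site difference.

Yours would err the other way. Cells in broth probably exhaust diamide together, while scattered cells face a steady supply, so even tolerant mutants would fail to appear. You could not draw that conclusion.

Diamide blocks colonies well below the 2 mM that delays broth growth. Expect selection near 200 µM, satellites at 100 µM and nothing at 400 µM. Please let us first plate your usual heat-shocked inoculum at 0, 50, 100, 200, 300 and 400 µM, and use whichever gives discrete colonies without satellites at 40 hours.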